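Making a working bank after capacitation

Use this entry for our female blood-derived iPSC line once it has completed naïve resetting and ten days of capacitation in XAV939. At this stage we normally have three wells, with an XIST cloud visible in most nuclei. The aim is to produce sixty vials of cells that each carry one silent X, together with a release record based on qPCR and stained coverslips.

1. Set aside seed vials, RNA and coverslips first, so that you have a fallback and a baseline.
2. **Switch to E8.** XAF (XAV939, Activin A and FGF2) looks like the natural continuation, but inactivation erodes faster in it, and XIST may be gone in under two months.
3. Feed daily on Geltrex in 5% oxygen. Split with 0.5 mM EDTA, adding 10 µM ROCK inhibitor for 24 hours to aid survival.
4. Run XIST qPCR every few passages to catch a decline early.
5. Image XIST, XACT and H3K27me3 together at the start, at three weeks and at freezing. Record erosion when the XIST and H3K27me3 domains are both absent and XACT is biallelic. XACT alone would fail good cells, because it can linger after inactivation.
6. Freeze promptly, because cells eventually erode in E8 too. Restart from seed vials if counts keep worsening.
7. Label the vials as unsuitable for imprinting work, since resetting removes most imprints.

Support for this medium choice is limited. For a new line, compare media using one divided batch.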